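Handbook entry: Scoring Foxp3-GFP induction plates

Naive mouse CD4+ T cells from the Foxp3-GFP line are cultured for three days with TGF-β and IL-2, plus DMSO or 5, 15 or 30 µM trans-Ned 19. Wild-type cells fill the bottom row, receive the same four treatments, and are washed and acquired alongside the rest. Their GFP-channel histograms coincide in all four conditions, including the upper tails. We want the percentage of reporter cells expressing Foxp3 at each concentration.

Use one gate, set on vehicle, for this plate. Trans-Ned 19 can add signal to the GFP channel even with the UV laser off, and when it does, each dose needs its own cutoff. Here, the wild-type row has received every dose without shifting, so there is no added background to correct.

1. Select live, single CD4+ cells, because dead cells and doublets can be misread as positive.
2. Place the GFP cutoff at the 99.5th percentile of the DMSO-treated wild-type cells. They carry no reporter, so they define background.
3. Apply that cutoff to all reporter wells. Since the negative distributions coincide, it admits about 0.5% false positives at every concentration.
4. Report each positive percentage against the DMSO reporter wells. Differences can be read in the usual way, because compound fluorescence is not carrying cells across the line.
5. File the wild-type overlay with the results. It supports the common gate for these doses and settings, and would need repeating for a higher dose or another cytometer.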